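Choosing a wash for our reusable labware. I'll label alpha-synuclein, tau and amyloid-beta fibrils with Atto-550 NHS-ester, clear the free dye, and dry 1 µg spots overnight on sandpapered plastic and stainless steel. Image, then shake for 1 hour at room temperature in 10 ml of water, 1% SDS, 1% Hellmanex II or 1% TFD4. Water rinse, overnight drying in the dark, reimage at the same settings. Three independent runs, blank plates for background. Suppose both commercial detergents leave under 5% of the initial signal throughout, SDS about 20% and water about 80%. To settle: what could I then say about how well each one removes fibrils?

The obvious reading is that Hellmanex II and TFD4 remove over 95% of the deposited material, SDS about 80% and water about 20%.

Could the detergents just be switching off the dye? Both commercial cleaners are alkaline, so it is worth considering. To explain their advantage over SDS, though, they would have to destroy or detach at least three quarters of the remaining label while leaving the protein stuck. Atto-550 is a robust rhodamine-type dye attached through a stable amide bond, and an hour in dilute cleaner at room temperature is unlikely to do that. Reversible effects of pH or micelles should disappear with rinsing and drying, since every plate is imaged dry. Bleaching from imaging is shared with the water control, which keeps 80%.

The removal reading holds. Both commercial detergents clear all three fibril types from both surfaces, leaving under roughly 50 ng per 1 µg spot, against about 200 ng for SDS and 800 ng for water. These data do not separate Hellmanex II from TFD4, so use either.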